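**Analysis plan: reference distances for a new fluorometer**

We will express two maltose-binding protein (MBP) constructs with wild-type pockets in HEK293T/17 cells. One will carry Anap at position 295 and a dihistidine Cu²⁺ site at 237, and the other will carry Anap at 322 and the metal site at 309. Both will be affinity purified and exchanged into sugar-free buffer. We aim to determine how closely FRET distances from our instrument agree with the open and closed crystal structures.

The customary analysis would match each sugar-free sample to the open structure, on the grounds that a micromolar ligand should wash away. We will not make that assignment automatically. Anap-labeled MBP from these cells can give closed-state FRET that maltose does not alter, even after extensive washing and ion exchange. A retained endogenous ligand is suspected but has not been demonstrated. Misassigning the state would create an apparent instrument error as large as the whole conformational change.

1. We will record Anap fluorescence before and after adding Cu²⁺, both without sugar and in saturating maltose. Matching constructs without the dihistidine site will receive identical treatment.

2. For each condition, we will divide fluorescence with Cu²⁺ by fluorescence without it to obtain Q. The corrected efficiency will be E = 1 − Q(site)/Q(no site).

3. We will calculate distance as r = R₀(1/E − 1)^(1/6), using the Förster distance R₀ for this donor and acceptor.

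4. We will then apply the deciding criterion. Maltose must increase quenching at 295/237, which shortens by about 8 Å in the crystal structures, and decrease it at 322/309, which lengthens by about 4 Å. Somewhat smaller calculated changes are expected and acceptable. If the constructs pass, we will retain their wild-type pockets and designate the sugar-free samples open.

5. If they read closed and fail to respond, we will introduce W340A into the constructs and their controls, then repeat steps 1 to 4. This mutant switches reproducibly, and using it does not depend on identifying a ligand. Its distances typically fall within about 2 Å of the crystal values in both states.

6. For the mutant, we will use zero maltose for open and 10 mM for closed. With an apparent affinity near 0.3 mM, occupancy is about 97% at 10 mM but only 77% at 1 mM.

Only constructs that meet the criterion in step 4 will enter the final comparison with the two structures.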